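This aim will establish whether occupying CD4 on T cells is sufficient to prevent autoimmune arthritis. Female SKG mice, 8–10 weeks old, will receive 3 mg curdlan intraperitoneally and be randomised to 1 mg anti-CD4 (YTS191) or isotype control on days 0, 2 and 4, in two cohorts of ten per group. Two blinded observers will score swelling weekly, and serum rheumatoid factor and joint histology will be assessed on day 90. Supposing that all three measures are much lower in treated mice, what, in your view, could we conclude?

The step your isotype control cannot see is what happens to a T cell after the antibody binds. YTS191 is a depleting rat IgG2b antibody, and three 1 mg doses are ample to remove most peripheral CD4 T cells. The isotype control does not coat those cells, so it cannot reproduce their Fc- and complement-mediated clearance.

That is large enough to explain the whole result. SKG arthritis depends on autoreactive CD4 T cells, and you would be removing them just as curdlan triggers disease. Less swelling, less joint damage and, through loss of T cell help, less rheumatoid factor would all follow. Recovery takes weeks, so even substantially restored counts on day 90 would not exclude early depletion.

You could conclude that early YTS191 treatment suppresses arthritis through day 90, most likely by depleting CD4 T cells. You could not conclude that occupying CD4 is sufficient. For that, use a non-depleting antibody such as YTS177, or ideally an Fc-silent anti-CD4, with YTS191 as the depletion comparator. Confirm occupancy and preserved cell numbers in blood and lymphoid tissue during the first two weeks, using a non-competing CD4 clone or CD3-positive, CD8-negative gating so that masked cells are not counted as lost.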